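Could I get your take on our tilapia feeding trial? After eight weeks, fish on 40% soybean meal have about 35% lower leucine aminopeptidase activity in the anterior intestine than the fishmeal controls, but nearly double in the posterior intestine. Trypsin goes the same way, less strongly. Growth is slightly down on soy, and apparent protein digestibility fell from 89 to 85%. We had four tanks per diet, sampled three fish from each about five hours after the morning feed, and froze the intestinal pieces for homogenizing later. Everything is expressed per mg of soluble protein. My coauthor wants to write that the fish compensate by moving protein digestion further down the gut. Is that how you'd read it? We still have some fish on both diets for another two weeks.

I wouldn't write that yet. Activity has shifted backwards, but that doesn't show that more protein is digested there, and the lower digestibility means any compensation is incomplete. I'd consider these explanations, in this order:

1. Enzymes are being carried downstream. At five hours the gut holds digesta, and soy can alter transit and increase cell shedding. Trypsin comes from the pancreas, so its parallel shift favours this, especially if the pieces weren't rinsed. The extra posterior activity would then be in the contents.
2. Soy is impairing the anterior intestine through mucosal irritation or residual trypsin inhibitors. Histology and an inhibitor assay on the feed would test this.
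3. The posterior mucosa really is adapting. Aminopeptidase should then stay high in washed tissue, including as total activity per segment.
4. The denominator has changed. Less soluble protein in the posterior samples would inflate specific activity, which you can check in your existing data today.

Use the remaining fish to separate wall from contents. Take three per tank at five hours and three after a 24 hour fast. Cut at fixed proportions of gut length, collect the contents, rinse with cold saline, and weigh and freeze both fractions separately. Fix a ring of each segment in buffered formalin. Assay both enzymes, reporting activity per segment relative to body mass as well as per mg protein. Test the diet by region interaction with tank as the replicate (n = 4).

If the feed still contains your digestibility marker, measure protein and marker in digesta from successive segments, pooled by tank. A greater share of protein disappearing posteriorly on soy would be the best evidence for your coauthor's reading.

For now, I'd write: "Soybean meal lowered anterior and raised posterior proteolytic enzyme activities, which may reflect distal displacement of enzymes or a partial compensatory response."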